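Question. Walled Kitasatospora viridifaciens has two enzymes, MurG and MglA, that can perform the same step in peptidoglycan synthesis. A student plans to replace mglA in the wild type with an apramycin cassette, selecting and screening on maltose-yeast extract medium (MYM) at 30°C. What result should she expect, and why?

Model answer. Removing one of two overlapping wall enzymes raises the question of whether the selection plate will let the mutant arise. A medium can suit an established strain yet fail to yield it in the first place. That happens with murG in this species: for unknown reasons, its deletion needs recovery on high-sucrose medium before it will grow on MYM.

That difficulty, however, concerns cells that lose MurG and must rely on MglA. This student's cells keep MurG throughout, and mglA alone is readily deleted on MYM. She should expect ordinary walled deletion mutants. She can select on MYM as planned, pick apramycin-resistant colonies that have lost the backbone, and confirm them by the usual PCR.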